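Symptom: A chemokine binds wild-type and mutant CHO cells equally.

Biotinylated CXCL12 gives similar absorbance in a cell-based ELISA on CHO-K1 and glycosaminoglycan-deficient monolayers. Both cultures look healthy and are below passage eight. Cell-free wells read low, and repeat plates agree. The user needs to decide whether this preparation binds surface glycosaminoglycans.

Possible cause: Cells bearing heparan sulfate (HS) may have overrun the mutant culture, which can happen within weeks at low passage. How common this is remains unknown, so test your stock. Whole-well readings conceal the mixture, and a culture that is half parent-like loses half the expected difference.

Diagnosis: Examine individual cells at the assay passage. Allow an hour of recovery after trypsin, then stain both lines with anti-HS antibody 10E4, including viability and secondary-only controls. Look for a positive mutant subpopulation by flow cytometry.

Remedy: Dilute mixed cultures to 0.5–1 cell per well, verify single colonies, and screen about twenty. Bank a negative clone and a positive sibling, and restain them with each assay. Repeat binding on ice by flow, subtract each clone's unstained median, and take the difference. Cross-check with heparin at 0.03–3 µg per 100,000 cells against hyaluronan, although failed competition does not exclude glycosaminoglycan binding.

Interpretation: Equal binding above background supports HS independence only when the mutant is uniformly negative and the parent positive. Otherwise, record it as inconclusive.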